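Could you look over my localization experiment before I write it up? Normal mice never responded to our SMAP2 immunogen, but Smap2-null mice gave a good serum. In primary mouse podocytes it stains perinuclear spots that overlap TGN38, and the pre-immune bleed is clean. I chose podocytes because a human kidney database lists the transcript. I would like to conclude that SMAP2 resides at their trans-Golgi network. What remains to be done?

First find out whether your mouse podocytes contain SMAP2, which human kidney RNA cannot establish. Blot them beside a SMAP2-rich tissue, probing for SMAP2 and SMAP1 with purified standards. Your null mice could have made antibodies against SMAP1 despite expressing it, and the pre-immune bleed would miss these. If SMAP2 is scarce, SMAP1 could supply all the staining. Then stain wild-type podocytes alongside knockouts or verified knockdowns of each protein. Until the spots disappear with SMAP2 removal, write only that the antiserum labels the trans-Golgi network.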